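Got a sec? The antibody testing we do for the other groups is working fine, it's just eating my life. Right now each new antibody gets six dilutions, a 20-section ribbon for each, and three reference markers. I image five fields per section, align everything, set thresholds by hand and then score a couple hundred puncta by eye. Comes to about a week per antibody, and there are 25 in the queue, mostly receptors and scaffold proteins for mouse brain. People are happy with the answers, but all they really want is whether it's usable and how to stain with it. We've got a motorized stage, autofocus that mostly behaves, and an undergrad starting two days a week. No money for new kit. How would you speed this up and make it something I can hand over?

I'd turn this into a batched pass/fail screen with scripted scoring, and troubleshoot only the borderline antibodies. Replace the six dilutions with one, around 1:100 or 5 to 10 µg/ml, or try hybridoma supernatants neat. Use ribbons of six to eight sections and one reference from a different host species, usually PSD-95 for excitatory targets or gephyrin for inhibitory ones, plus DAPI for alignment.

Cut a stock of coverslips from one proven block, in a region that expresses the targets, and stain six to eight antibodies together overnight. Include a known good antibody and a no-primary control for each secondary. Image two fields per section from saved position lists, with fixed exposures for the references. Focusing on the reference channel and checking a thumbnail montage should catch most autofocus failures.

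Have a Fiji or Python script align the stacks, normalize each channel to its own mean and SD, and keep puncta persisting across adjacent sections. Report puncta density, the fraction of puncta at synapses, and detected synapses per µm³. Repeat the colocalization with one channel rotated to estimate chance. The published Synaptic Antibody Characterization Tool does much of this, so try it before writing your own. Set your cutoffs using about ten antibodies you've already scored, including some failures, which needs no new staining.

Compare antibodies to the same target mainly by synaptic fraction, but choose dilutions by synapse density. With this scoring, a good antibody's synaptic and nonsynaptic puncta tend to fade together, so an overdiluted stain can look just as specific while missing most synapses. That may not hold for poor antibodies, so check it on your old dilution series.

Clear passes on both measures are finished after a quick look at the images. Weak or sparse staining gets one retry at 1:25, however clean it looks, and high background gets one at 1:400. Anything still poor is reported as not usable under these conditions. Review extrasynaptic or cell-type-specific targets yourself, since they can score badly while staining correctly.

Keep the sectioning at first, and have the undergrad stain on one day and finish and image on the next. Give them a checklist, a practice batch of known antibodies, and a one-page report template covering verdict, lot, dilution, protocol and an example image. Allowing a week or two for setup, the queue should take about two months.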